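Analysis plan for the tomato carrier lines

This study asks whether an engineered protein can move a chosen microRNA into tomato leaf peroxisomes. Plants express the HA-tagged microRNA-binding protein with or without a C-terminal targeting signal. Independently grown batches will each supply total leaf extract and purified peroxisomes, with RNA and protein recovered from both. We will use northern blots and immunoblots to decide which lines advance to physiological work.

Successful delivery need not leave much carrier in the peroxisome. HA fusions that are abundant in total extract can be nearly undetectable there, even with protein-specific antibodies. Protein enrichment will therefore not be required for advancement.

The primary endpoint will be peroxisomal accumulation of the microRNA in targeted plants, and its absence from untargeted preparations, across biological replicates. A comparison will count only if both total extracts contain the microRNA and hydroxypyruvate reductase recovery is comparable.

Fusion detection will be secondary. Its blot will receive more peroxisomal protein than the separate marker blot, with the amount chosen from a loading series and both loads reported.

Lines meeting the primary endpoint will advance regardless of fusion band strength. Where neither cargo nor fusion is detected, we will classify import as unproven and examine accessibility of the C-terminus. We will not estimate affinity or the imported fraction from cargo signals.

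Because these expectations rest on limited Arabidopsis evidence, a pilot will test whether the microRNA can be recovered from tomato peroxisomes.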